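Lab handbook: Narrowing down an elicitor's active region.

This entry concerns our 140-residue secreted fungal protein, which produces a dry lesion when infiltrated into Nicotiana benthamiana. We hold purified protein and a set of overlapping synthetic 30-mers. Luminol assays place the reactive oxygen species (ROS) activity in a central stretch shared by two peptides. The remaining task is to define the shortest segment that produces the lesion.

1. Map death with carrier fusions, and reserve synthetic peptides for ROS. A free peptide can trigger ROS without a lesion even though the same segment kills as a fusion.

2. Express the core, the core with four native residues on each side, and serial truncations in E. coli behind His-tagged maltose-binding protein (MBP). Purify on nickel without cleaving, since activity may depend on the carrier.

3. Titrate the full-length protein from 1 nM to 1.5 µM. Use equimolar fusions well above its half-maximal dose, typically 1 µM, so weaker segments can register.

4. Put identically purified MBP and full-length fusion on every leaf to reveal background damage and unresponsive tissue. Compare free and fused core too, because the format effect is known from only one family.

5. Score days two to five in three independent experiments. Accept a negative only if it repeatedly resembles MBP while a longer fusion kills. Verify its mass, since gels barely show a missing insert.

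6. Report readout, format and dose with the minimum, because the segment may not work alone.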